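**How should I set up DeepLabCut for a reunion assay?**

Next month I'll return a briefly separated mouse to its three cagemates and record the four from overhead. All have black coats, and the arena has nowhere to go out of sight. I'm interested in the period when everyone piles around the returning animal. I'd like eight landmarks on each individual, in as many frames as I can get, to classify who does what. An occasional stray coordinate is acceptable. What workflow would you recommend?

**Best answer**

You'll naturally reach for multi-animal mode, but it drops keypoints in those pileups. Build a test before committing to it.

Hand-label some contact scenes and exclude them from training. Your score is the number of correct points divided by the number of true points. Don't divide by predicted points, because a tracker that skips the hard ones will look excellent. Record misplaced points and wrong identities separately.

If multi-animal mode scores well enough, keep it. If its main failure is missing points, do this:

1. Take the multi-animal tracks and fix the identity swaps by hand. Six points per mouse works for this pass. Cutting down to two risks failed track stitching.
2. Burn two of those points per mouse into the video, using a different color for each animal.
3. Open a new single-animal project and select EfficientNet_b0.
4. Give every mouse its own copy of every landmark, such as `yellow_nose` and `purple_nose`. You'll have 32 body parts.
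5. Label by following the colors, and estimate the position of anything under a cagemate.
6. Train and predict on the marked videos. Add roughly 200 frames per round until held-out accuracy flattens.
7. Score the same test scenes again.

This gets more keypoints right, including on held-out clips. On videos that also supplied training frames, expect around nine in ten correct, even in some scenes where uncorrected multi-animal tracking manages under half. The gain is usually smaller than that. Misplaced points sometimes increase, and identity errors won't necessarily fall.

The reason for the gain isn't settled. It could be that single-animal mode always outputs every point, or it could be the different network or your corrected markers. The result is known for version 2.2.3, so check newer releases, and check again before reusing the model on another cage.

Since you can accept occasional strays, switch if the held-out score improves and the strays remain occasional.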